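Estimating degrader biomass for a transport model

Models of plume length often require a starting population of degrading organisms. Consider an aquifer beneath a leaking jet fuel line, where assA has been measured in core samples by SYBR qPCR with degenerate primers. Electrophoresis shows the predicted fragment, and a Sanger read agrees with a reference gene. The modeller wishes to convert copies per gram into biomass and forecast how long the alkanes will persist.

Where the modelled rate is proportional to biomass, an inflated count predicts too rapid a cleanup. Inflation is possible here because the dye also measures unrelated genes amplified by the primers. Those of similar length share the target's band, and each may be too rare to disturb a Sanger trace.

Validate the input first. Assay uncontaminated cores from the aquifer, then deep-sequence their products alongside those of high-count and low-count cores. Cluster the merged, filtered reads at about 97% identity and search a general nucleotide database. Begin with 70% identity and coverage to known assA, and confirm candidates by annotation and a reference tree.

For each core, calculate f = target reads / all filtered reads, both with and without unresolved reads as target. Rerun the forecast using apparent copies × f. These runs are sensitivity scenarios, since library preparation changes read proportions. If f is low, or plume cores no longer exceed background, redesign the primers from confirmed local sequences before supplying a biomass. Even confirmed genes indicate only capacity, so seek alkylsuccinates as evidence of activity.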